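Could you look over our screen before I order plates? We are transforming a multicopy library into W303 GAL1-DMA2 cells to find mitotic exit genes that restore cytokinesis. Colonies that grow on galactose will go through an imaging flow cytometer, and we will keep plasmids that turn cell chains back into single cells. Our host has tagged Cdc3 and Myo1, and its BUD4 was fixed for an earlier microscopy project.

Retest hits in both your host and its native, truncated bud4 counterpart before discarding any. Fixing BUD4 can hide rescue of division: hyperactive Tem1 supports septin removal and proliferation either way, yet restores separation only with the truncation. Your filter could reject such a suppressor.

For each allele, compare empty vector and candidate, with and without excess Dma2, and verify that the vector-only overexpressor fails. Give separate scores for colony formation, filmed septin removal, filmed constriction and return of single 1C cells after G1 release. Other suppressors may behave differently from Tem1, so test each.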